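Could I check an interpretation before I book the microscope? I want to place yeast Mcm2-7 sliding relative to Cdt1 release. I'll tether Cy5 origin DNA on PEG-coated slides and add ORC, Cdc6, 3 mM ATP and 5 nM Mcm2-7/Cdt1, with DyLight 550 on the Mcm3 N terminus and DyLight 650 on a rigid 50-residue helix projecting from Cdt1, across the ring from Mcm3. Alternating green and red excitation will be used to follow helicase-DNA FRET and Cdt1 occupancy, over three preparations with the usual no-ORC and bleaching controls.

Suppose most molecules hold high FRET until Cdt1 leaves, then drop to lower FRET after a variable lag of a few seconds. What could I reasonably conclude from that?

Cy5 and DyLight 650 share a detection channel, so the first question is whether the Mcm3 donor could transfer energy to Cdt1 and mimic proximity to the DNA label. The ring is roughly 12 nm across, and a 50-residue helix projects about 7 nm further. With a Förster radius near 6 to 6.5 nm, even a 12 nm separation gives only around 2% transfer, far too little to produce high FRET. The timing provides an independent check: transfer to Cdt1 would vanish at the moment Cdt1 left, whereas the observed FRET persists for seconds afterwards.

The shared channel also means that Cdt1 occupancy must be read as a step on top of the Cy5 signal under red excitation. Two dyes versus one is ordinarily resolvable. Cy5 bleaching would abolish FRET at the same instant as the red step, while Cdt1 loss leaves FRET intact. A later FRET drop with Cy5 still fluorescent therefore reflects a real change in geometry, and the bleaching controls establish how few apparent Cdt1 departures are dye loss.

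The reasonable conclusion is that most helicases remain near their loading position until Cdt1 is released, then move away from the DNA label, consistent with sliding beginning after release. The variable lag suggests a further stochastic step, such as loss of ORC contacts, although it neither identifies that step nor proves that Cdt1 release triggers it. FRET reports only the first few nanometres of displacement, so the extent of sliding remains open. The design supports the intended ordering, and the microscope can be booked.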